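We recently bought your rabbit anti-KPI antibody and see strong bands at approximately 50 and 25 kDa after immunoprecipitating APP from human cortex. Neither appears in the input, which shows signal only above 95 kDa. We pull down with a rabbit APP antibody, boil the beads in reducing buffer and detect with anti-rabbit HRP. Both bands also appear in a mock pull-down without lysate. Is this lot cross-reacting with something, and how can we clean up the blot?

These bands are almost certainly the heavy (50 kDa) and light (25 kDa) chains of your rabbit pull-down antibody, detected by the anti-rabbit secondary. Their presence without lysate fits this and doesn't suggest a faulty lot. To confirm, probe the mock with secondary alone.

- The easiest fix is a conformation-specific anti-rabbit HRP, such as TrueBlot or VeriBlot. Reduce and boil samples thoroughly so that it ignores the eluted IgG.
- Alternatively, pull down with a mouse APP antibody and use a cross-adsorbed anti-rabbit secondary.
- To keep your current antibodies, crosslink the capture antibody to the beads and elute with 0.1 M glycine, pH 2.5, neutralising immediately.

If you only need full-length or soluble APP, simply cut the membrane at about 70 kDa and probe the upper part.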